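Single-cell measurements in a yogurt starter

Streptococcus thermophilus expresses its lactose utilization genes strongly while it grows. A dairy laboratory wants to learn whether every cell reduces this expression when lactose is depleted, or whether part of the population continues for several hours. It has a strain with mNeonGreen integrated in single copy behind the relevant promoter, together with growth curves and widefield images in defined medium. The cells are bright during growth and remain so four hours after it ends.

A long-lived fluorescent protein records past expression, so detecting shutdown requires a degradation tag. The familiar choice from E. coli is the ssrA variant ending in ASV, with LDD serving as a stable control. Those roles do not hold everywhere. In Streptococcus pyogenes, ASV renders single-copy mNeonGreen almost invisible under widefield illumination, while LDD keeps cells visible and lets about half the signal disappear in three hours. The evidence is narrow, and it makes LDD a candidate for S. thermophilus that must be tested there.

Calculation cannot replace that test. Treating brightness as proportional to 1/(growth rate + decay rate) can greatly underestimate the dimming a tag causes, for reasons that are unknown. Selection therefore begins at the microscope.

1. Append the full S. thermophilus ssrA tag to codon-optimized mNeonGreen, changing the last three residues to LDD and adding a stop. Derive the ASV version by PCR.
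2. Place both at the same locus as untagged and promoterless controls.
3. Image growing cells in low-autofluorescence defined medium, starting with a 100× objective and about 300 ms of exposure. Reject any variant that does not clearly exceed the promoterless control, however attractive its decay rate.
4. Block translation in exponential phase, alongside a water control. Spectinomycin at 100 µg/mL is a starting point, provided susceptibility is confirmed.
5. Using background-subtracted fluorescence F, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Among the visible variants, select the mildest that gives a clear loss within four hours.
6. Sample during growth, at arrest and hourly thereafter. A fully silent cell should retain a fraction exp(−kt) of its signal if the rate is unchanged.
7. Repeat the block at arrest, when degradation may differ, and compare treated and untreated single-cell distributions.

Only brightness beyond that of the blocked cells supports continued expression. A half-life of hours cannot resolve timing differences of minutes.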